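An effect is measured as a distance from a control, so it shrinks whenever the control moves in the same direction.

Before test injections, horses are shaved and scrubbed. This can leave microscopic ulcers for days in skin that looks healthy. Since control sites are injured too, damage from the injected formulation may be lost against the background.

Microscopists estimate molecular forces with sensors that glow for longer when pulled. Controls missing an anchor should feel no pull, yet can glow longer still, possibly because their shape changes. Subtracting them yields apparently negative tension.

Both baselines already contain something resembling the signal.

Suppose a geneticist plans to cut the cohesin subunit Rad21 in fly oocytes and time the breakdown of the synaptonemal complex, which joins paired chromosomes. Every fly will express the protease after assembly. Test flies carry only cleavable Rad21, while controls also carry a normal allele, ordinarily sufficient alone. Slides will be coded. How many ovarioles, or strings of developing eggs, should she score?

Her baseline also undergoes an intervention, and replication cannot recover what subtraction removes. Like scrubbed skin, her controls sustain real damage, losing subunits already built in. She risks underrating cohesin's contribution.

Such losses can destabilise a structure despite a normal allele, producing around half the full effect. The mechanism is unsettled and laboratories disagree, so anyone using this design should check. She should count these heterozygotes as a partial-loss group, add protease-free siblings of each Rad21 genotype as negative controls, and then score about 30 ovarioles per group.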